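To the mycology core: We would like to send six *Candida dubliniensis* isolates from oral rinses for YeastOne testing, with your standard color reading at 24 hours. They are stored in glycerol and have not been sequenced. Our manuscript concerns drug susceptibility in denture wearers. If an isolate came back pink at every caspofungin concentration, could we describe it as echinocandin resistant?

Reply: That claim would move from a chemical reaction in the well to a statement about population growth. Such a step is insecure wherever a drug can curb division while leaving metabolism running, because the reaction may proceed in both inhibited and uninhibited cultures.

Pink would show that your cells had reduced the dye. In *C. auris*, an all-pink caspofungin row can come from either an *FKS1* mutant or an inhibited wild type. We can't assume that your species behaves alike, but there is reason to check before publishing resistance that may not exist.

With *C. auris*, such rows are read at about 50% growth reduction, ignoring color. Micafungin and anidulafungin are still read by color, and a result above 0.25 mg/L raises suspicion of a mutation. That screening value hasn't been established for your species, so we would not apply it.

Please add three items to your request. Ask us to examine any all-pink caspofungin row with a magnifying mirror, recording the lowest concentration that halves growth relative to the drug-free control. Ask for the other two echinocandin MICs by color. Finally, ask for reference microdilution and *FKS1* sequencing of those isolates. A misleading pink row should be accompanied by reduced growth, low MICs for the other drugs and a wild-type sequence.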